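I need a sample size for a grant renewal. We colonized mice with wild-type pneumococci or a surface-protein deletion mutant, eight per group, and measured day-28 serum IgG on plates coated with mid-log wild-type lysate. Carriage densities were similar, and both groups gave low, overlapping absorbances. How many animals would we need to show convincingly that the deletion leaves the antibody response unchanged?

The usual first move is to put the pilot variance into an equivalence calculation, but your coating could be hiding a real difference. Carriage antibodies bind biofilm lysate better than mid-log lysate, and extra mice cannot supply missing antigens. Verify that your wild type forms strong biofilms, since otherwise you will gain little. Then rerun the stored sera, with naive controls, against identically prepared lysates of its 24-hour biofilm and mid-log cultures, each at 2 µg/mL. The evidence covers few mutants, so yours may still show no effect. Size the study from these paired readings.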